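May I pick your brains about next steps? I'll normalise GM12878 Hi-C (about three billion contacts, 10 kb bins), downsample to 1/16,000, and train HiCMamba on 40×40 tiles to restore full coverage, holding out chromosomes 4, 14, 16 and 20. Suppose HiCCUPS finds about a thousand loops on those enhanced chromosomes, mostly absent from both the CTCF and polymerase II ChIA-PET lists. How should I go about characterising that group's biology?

Let me check what the network gets to see. Three billion divided by 16,000 is about 190,000 contacts, spread over roughly 300,000 bins. That's less than one contact per bin, and probably only around ten in a tile on the diagonal. A loop pixel with a hundred reads at full depth would have an expected count of 0.006.

So the input holds almost no information about individual loops. The network can supply distance decay and learned texture, and may turn stray contacts into dots that HiCCUPS accepts. Holding out chromosomes doesn't prevent that. Real GM12878 loops are mostly CTCF-anchored, so the poor ChIA-PET overlap points the same way.

Did you mean 1/16? That would leave about 190 million contacts, a workable input. Either way, check the calls for enrichment in the original full-depth map against distance-matched positions, and see whether they recur across independent downsamplings.

I wouldn't characterise this group's biology, because it is very probably reconstruction artefact. Rerun at 1/16 and pursue only loops that the real reads support.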